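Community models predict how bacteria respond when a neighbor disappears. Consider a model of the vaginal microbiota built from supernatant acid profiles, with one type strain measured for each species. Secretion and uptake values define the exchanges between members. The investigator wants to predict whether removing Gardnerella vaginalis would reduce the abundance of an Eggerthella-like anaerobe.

A removal simulation can reveal only the dependencies entered into the model. Here a likely exchange is missing. The G. vaginalis type strain, ATCC 14018, bears a nonsense mutation in pyruvate formate-lyase and lacks detectable formate secretion. UPII 315-A and other Gardnerella release formate, which an Eggerthella-like bacterium can use for better growth. The model could therefore predict independence simply because of the donor chosen.

Validate the inputs before simulating. For every exchanged metabolite, identify the necessary genes, compare them across the donor species, and inspect the profiled strain's copies for disruptions. Replace defective representatives with correctly identified producers, regardless of type status. Remeasure their full acid profiles in triplicate after about 48 anaerobic hours, correcting for sterile medium. Merely inserting a formate value is unsafe, because the defect's influence on other acids is unknown.

Next, confirm uptake against mock-inoculated spent medium, and assess benefit by viable counts with and without 20 mM formate. Only then run the removal. Few isolates have been characterized, so test others and restrict the prediction to culture conditions.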